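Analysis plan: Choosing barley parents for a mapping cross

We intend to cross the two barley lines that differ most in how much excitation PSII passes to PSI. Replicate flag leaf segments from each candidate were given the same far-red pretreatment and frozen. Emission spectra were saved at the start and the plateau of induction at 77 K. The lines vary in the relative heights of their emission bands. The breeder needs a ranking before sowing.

The natural first move is to rank lines by Fv/Fm at 760 nm divided by Fv/Fm at 690 nm. However, PSII's slowly fading emission supplies roughly a tenth to a fifth of Fm at 760 nm, and more further out. This can add about 0.1 to the ratio, unequally among lines, so we might choose a parent merely for brighter PSII.

We will therefore treat each line as follows.

1. Tabulate R = Fv/Fm every 10 nm between 730 and 780 nm, and take its lowest point, likely near 750 nm, for PSI.
2. Use that line's Fm spectrum to express the PSII proportion as γ = (a + bλ)/Fm(λ). Adjust a, b and RI (pure PSI's Fv/Fm) until γR690 + (1 − γ)RI best matches R by least squares.
3. Reject solutions that miss the trough, put RI above any measured R, or give γ outside 0 to R/R690.
4. Rank on S = (R/R690 − γ)/(1 − γ) at the chosen wavelength.

The tail's shape is assumed, so we will also try a slightly curved decline and show S across γ = 0–0.20. Lines that swap places between tail shapes will count as tied.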